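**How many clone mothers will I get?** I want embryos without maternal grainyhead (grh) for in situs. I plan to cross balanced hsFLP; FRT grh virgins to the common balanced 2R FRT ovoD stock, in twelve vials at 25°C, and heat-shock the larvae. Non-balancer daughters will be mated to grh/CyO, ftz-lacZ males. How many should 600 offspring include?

**Best answer:** Any estimate assumes that your tool chromosome is normal at your gene. Stocks built for one job can carry unrelated damage. One standard wheat deletion line, for instance, misplaces markers because it retains supposedly missing DNA, possibly on another chromosome.

Your ovoD chromosome must supply working grh, but it is lethal over grh alleles, probably because the transgene sits in that gene. Expect essentially none of the 100 daughters that Mendel predicts, and don't blame the heat shock.

Cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males instead. Heat-shock the larvae, mate non-balancer daughters to males without GFP, and hand-pick nonfluorescent embryos before fixing. Your ftz-lacZ may go undetected without maternal grh, so unless about half stain, validate another marker or report zygotic genotype as unknown.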